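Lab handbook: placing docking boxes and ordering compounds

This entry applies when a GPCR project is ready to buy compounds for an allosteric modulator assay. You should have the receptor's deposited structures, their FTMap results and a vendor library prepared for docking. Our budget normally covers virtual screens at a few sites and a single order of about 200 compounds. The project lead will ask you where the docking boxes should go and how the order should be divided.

The purchase depends above all on which pockets reach docking, since no scoring function can recover a site you left out.

1. **Remove any 16-cluster filter from your scripts.** It suits soluble proteins, but expect it to lose roughly two in five true intrahelical or intracellular GPCR allosteric sites, including some with potent ligands. Competition for probes from orthosteric and lipid sites probably contributes.
2. **Check what was mapped.** Use only the seven-helix domain, with absent side chains rebuilt, because extra domains and false cavities divert probes.
3. **Obtain FTMap and FTSite results for every structure.** One ranks individual hot spots by clusters and the other ranks grouped spots by contacts, so each covers some of the other's misses.
4. **Advance pockets ranked in the top three by either program.** In FTMap, these are hot spots 0 to 2. A single passing structure counts, because pockets open and close.
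5. **Rerank the leftovers after summing adjacent hot spots.** Start with centers within about 5 Å in a shared cavity, and advance totals that make the top three. Splitting can disguise a good pocket, though this remedy has had little testing.
6. **Overlay the deposited ligands and lipids.** Their sites often lead the ranking and could otherwise consume your order.
7. **Run a positive control before spending.** Delete a known modulator from a related receptor and look for an advancing hot spot within 5 Å of it. Relax the family's rank limit if it is missed, as can happen in deep class C pockets.
8. **Box each remaining candidate in a structure where it passed.** Spread the order across sites, because the false-positive rate is unknown. Let counts guide priority, but set no minimum.

Tell the lead that structures lacking a modulator may conceal sites, and that membrane-facing pockets need other evidence because neither program is parameterized for them.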